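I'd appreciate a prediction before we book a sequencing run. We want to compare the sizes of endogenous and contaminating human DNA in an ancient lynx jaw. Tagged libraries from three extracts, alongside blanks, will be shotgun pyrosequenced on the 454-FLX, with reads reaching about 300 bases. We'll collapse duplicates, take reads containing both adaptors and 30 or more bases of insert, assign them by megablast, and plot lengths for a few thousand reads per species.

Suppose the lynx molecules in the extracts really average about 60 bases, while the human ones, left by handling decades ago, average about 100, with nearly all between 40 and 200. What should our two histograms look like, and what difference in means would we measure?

You should see two overlapping but clearly shifted histograms, with means roughly 40 bases apart, or slightly less. The lynx distribution should start at your 30-base cutoff, peak around 45 to 60 and tail off to the right. The human one should be broader, centred near 100 and fading out by about 200.

Requiring both adaptors does impose a ceiling, because a read has to cross the whole insert to reach the second one. That would shorten the human mean if many contaminant molecules exceeded roughly 250 bases. However, even a 200-base insert plus its tag and adaptor fits within a 300-base read, so the filter leaves your human distribution essentially intact.

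At the short end, the cutoff and reduced recovery of tiny fragments will probably lift the lynx mean by several bases, which is why the gap may narrow a little. With a few thousand unique reads per species, the standard error of the difference will be only about a base, so the shift will be unmistakable. Go ahead and book the run.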